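Conditional knockdown is supposed to reveal what a protein does. In malaria parasites, withdrawing a drug lowers a transport protein, while cultures left on the drug represent normality. Those cultures can grow well yet transport badly, possibly because the drug restores too little expression, so the protein seems dispensable.

Surface testing has a comparable weakness. An antiviral coating is scored against bare steel, but over long wet exposures the metal alone can remove most recoverable virus, leaving an effective coating with little credit. Both methods lose a real effect by measuring from a reference that mimics it.

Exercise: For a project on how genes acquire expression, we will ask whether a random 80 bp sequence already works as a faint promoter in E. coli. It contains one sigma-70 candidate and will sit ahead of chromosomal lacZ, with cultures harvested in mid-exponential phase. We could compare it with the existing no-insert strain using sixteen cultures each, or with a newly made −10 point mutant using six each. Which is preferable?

Solution: The first design assumes that its reference contributes only what the test strain also has. But the empty reporter, like the steel or the supposedly normal parasites, can mimic the effect under study. It may read a few Miller units above the background with an insert present, possibly because inserts alter the transcript's stability or translation. A functioning sequence could then be classed as silent, and later improvements mistaken for the birth of a promoter.

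Choose the second design. Sixteen cultures cannot correct a biased zero, and a match to the no-insert strain would settle nothing. Whereas parasites can be checked against their unmodified parent, this baseline must retain the inserted DNA. Alter only the adenine at −11, to thymine, and grow both versions together, with a few no-insert cultures for reference. Calculate intact minus mutant, and accept a reproducibly positive difference as promoter activity even if the intact fusion never exceeds the empty reporter.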